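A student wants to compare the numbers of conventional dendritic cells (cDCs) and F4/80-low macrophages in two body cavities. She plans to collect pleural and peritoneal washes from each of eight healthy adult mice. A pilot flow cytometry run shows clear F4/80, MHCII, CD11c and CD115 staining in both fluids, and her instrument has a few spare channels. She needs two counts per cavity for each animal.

**Question 1. Can she use CD115 as the dividing line between the lineages?**

She cannot. In the resting peritoneum, F4/80-low MHCII+ cells carrying both CD115 and CD11c include monocyte-derived macrophages and apparent cDCs. The group declines without the cDC growth factor Flt3L and only partly requires the monocyte receptor CCR2. Calling it all macrophages moves real cDCs into the wrong total. A spare channel should go to intracellular RELMα, which marks the CCR2-dependent cells, because neither CD64 nor CD206 separates the mixture adequately.

**Question 2. How should she obtain the counts?**

She should label cold cells, to protect CD115, for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. She then fixes, permeabilizes and stains for RELMα, processing a fluorescence-minus-one tube identically to place the cutoff.

From live CD45+ lineage-negative singlets, she removes F4/80-high cells and Ly6C+ MHCII− monocytes. She displays the F4/80-low MHCII+ cells as CD115 versus CD11c and calculates these totals for each sample:

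- Macrophages equal all CD115+ CD11c− cells plus pD.
- cDCs equal all CD115− CD11c+ cells, including CD11b− ones, plus (1 − p)D.

Here D is the double-positive count and p is its measured RELMα+ fraction. Cells with neither surface marker are listed separately.

**Question 3. What must she verify before comparing cavities?**

RELMα should be detectable in CD115+ CD11c− cells and virtually absent from monocytes and CD115− cDCs. Any Ly6C+ cells among RELMα− double positives are probably maturing monocytes. If staining is ambiguous, she should give bounds with all of D in one lineage and then the other.

The supporting evidence is limited to small steady-state chimera experiments, and it does not establish every cell's identity. Her pleural assignments remain provisional until she validates them there, ideally through CCR2 or Flt3L dependence.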